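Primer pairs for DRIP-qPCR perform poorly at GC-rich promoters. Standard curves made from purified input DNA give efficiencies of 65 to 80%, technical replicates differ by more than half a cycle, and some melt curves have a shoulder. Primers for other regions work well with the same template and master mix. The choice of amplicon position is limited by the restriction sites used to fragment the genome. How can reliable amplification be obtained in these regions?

The likeliest cause is incomplete melting and secondary structure in the GC-rich template, so start with 1 M betaine and stronger denaturation. Good results elsewhere make general inhibition or pipetting error unlikely.

First, run the products on a 2 to 3% gel alongside no-template controls. A single correct band points to template structure, and the shoulder may just be one product melting in stages. Extra bands indicate mispriming, while a small band in the blank indicates primer dimers.

1. Improve melting. Compare 1 M betaine, 3 to 5% DMSO and a qPCR mix designed for GC-rich targets. Denature for three minutes initially and 10 to 15 seconds per cycle at 98°C if the polymerase tolerates it, or otherwise use 30 seconds per cycle at 95°C.
2. Tighten priming. Run an annealing gradient from 58 to 68°C with the additive present, since it lowers primer melting temperatures. Try 150 to 300 nM primers and a separate 30-second extension at 72°C.
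3. Move the amplicon. DRIP recovers whole restriction fragments, so primers can sit anywhere within the same fragment and need not overlap the R-loop. Test two or three pairs giving 70 to 150 bp products in its least GC-rich stretch, avoiding G runs and cut sites. Do this first if the gel shows extra bands.
4. Shorten the template. Long GC-rich flanks can keep a target from melting. After immunoprecipitation, digest both input and eluate with an enzyme that cuts near, but outside, the amplicon.

Validate with a five-point, fourfold dilution series covering the Cq values of the actual DRIP samples. Aim for 90 to 110% efficiency, one product and replicates within about 0.3 cycles. Scatter only beyond roughly cycle 32 suggests too few copies, which calls for more template.

If a locus still fails, digital PCR is more tolerant of poor efficiency. Changing the restriction cocktail is the last resort, because it requires repeating the DRIP.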